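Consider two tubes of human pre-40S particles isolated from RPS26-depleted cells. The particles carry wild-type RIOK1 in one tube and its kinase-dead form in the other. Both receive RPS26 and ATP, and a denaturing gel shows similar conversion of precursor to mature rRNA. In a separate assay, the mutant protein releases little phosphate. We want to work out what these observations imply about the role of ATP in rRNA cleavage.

The enzyme binds ATP, splits it and releases the products, in that order. Let N particles each carry one enzyme, and let each enzyme complete r cycles. Free phosphate is then N × r.

Maturation happens once per particle. If binding or splitting triggers it, mature product can reach N before any cycle finishes, while r is still zero. A mutant that merely binds ATP and one that splits it but keeps the products can thus give identical data. Rescue cannot separate them. Kinase-dead RIOK1 appears to be the second kind, though the evidence is structural and gives no rate.

We therefore need a quantity that differs between them: total ADP = free ADP + bound ADP. This approaches N for trapped products and stays at background for binding alone. Measure it by supplying alpha-labelled ATP, denaturing the complexes and separating the nucleotides.

Splitting might occur without being required. So compare mature/(mature + precursor) for both proteins after an hour with buffer, 1 mM ATP or 1 mM AMP-PNP. Analogue stimulation suggests that binding suffices, whereas failure could reflect poor mimicry.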